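A retinal physiologist trained on mice would think a square piece harmless. In chick retina, I read, corners tend to start a travelling electrical disturbance that can shut down responses to light, probably because they are slightly injured.

Sequencing has its own false comfort. Chilling tissue while separating its cells slows transcription, yet the cells still turn on stress genes, and these get counted as normal expression. Both preparations are already reacting before anyone collects data.

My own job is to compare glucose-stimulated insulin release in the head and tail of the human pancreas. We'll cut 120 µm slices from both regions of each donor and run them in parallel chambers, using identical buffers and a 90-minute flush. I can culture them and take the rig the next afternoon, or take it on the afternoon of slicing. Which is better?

The earlier slot leaves little distance between damaging cells and judging them, so I'd risk recording their reaction to me. My slicer does the provoking, as the scissors and dissociation do, and secretion would fall as the light response does. Both regions would read low, and I can't assume equally so.

I'll take the next afternoon. Rounding corners helps retina, but the remedy here is recovery: cutting blunts the glucose response temporarily, probably through stress, and flushing apparently cannot substitute for rest. Both sets will get about 24 hours at 30 °C on oxygen-permeable dishes, with fresh medium every 8–12 hours, before the normal washes.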